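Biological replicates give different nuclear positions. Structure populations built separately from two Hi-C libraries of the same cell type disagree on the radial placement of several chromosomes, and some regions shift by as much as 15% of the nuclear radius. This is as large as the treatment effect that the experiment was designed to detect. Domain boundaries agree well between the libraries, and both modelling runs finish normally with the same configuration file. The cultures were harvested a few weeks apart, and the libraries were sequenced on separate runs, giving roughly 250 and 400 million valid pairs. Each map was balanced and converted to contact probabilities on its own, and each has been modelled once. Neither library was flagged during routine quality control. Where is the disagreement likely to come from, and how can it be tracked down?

The likeliest source is a difference in trans contact probabilities, which strongly influence radial position while barely affecting domain boundaries. Random ligation or separate scaling can change how many contacts become restraints. Compare trans fractions and trans restraint counts first, then downsample both libraries to 250 million pairs and process them identically. Check the trans cutoff too, since rare contacts collectively position chromosomes. For 1,000 structures at 200 kb, lower it gradually to about 0.002, checking positions against FISH or DamID because noise may also enter.

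Modelling variability comes next. Run three seeds per map, and model two random halves of one library. Disagreement between seeds calls for more structures or longer optimisation, while disagreement only between halves calls for coarser trans bins.

If the gap survives, suspect library background or culture state, especially confluence and cell cycle. Mitochondrial-to-nuclear pairs help reveal random ligation, and distance-decay curves help reveal cell cycle differences. Testing the treatment will then need at least three control and treated pairs, each processed together.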